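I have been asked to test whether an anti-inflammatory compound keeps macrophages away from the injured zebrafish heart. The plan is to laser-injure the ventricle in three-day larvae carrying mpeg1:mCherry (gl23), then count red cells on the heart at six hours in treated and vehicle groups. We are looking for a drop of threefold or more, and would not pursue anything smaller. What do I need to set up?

My first thought is that gl23 also lights up some neutrophils. At a six-hour tail wound, with a green neutrophil reporter present, around one labeled cell in seven has both colors, and calling all the red ones macrophages overstates their number. For that assay I would cross in mpx:GFP and move the evenly double-colored cells to the neutrophil column.

But these are laser-injured hearts. At this time point, double-positives there amount to only about one labeled cell in fifty. We are looking for the loss of at least two thirds of the macrophages. Even if the compound kept every red neutrophil away, that small loss could not resemble the effect we want. If it left them all in place, they would not hide it either.

A second reporter therefore would not change our decision. I will use the red line as planned, keep the heart region and imaging settings the same for both groups, and compare red cells per heart.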